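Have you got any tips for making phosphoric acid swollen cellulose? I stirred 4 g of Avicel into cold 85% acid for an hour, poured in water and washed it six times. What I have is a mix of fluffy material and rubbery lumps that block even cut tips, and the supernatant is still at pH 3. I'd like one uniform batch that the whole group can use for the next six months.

I'd start again, because those lumps are probably partly dissolved cellulose that traps acid and rarely disperses well.

- Wet 4 g of Avicel with about 12 mL of water first, so the powder cannot form gel-coated clumps.
- Gradually add 200 mL of ice-cold 85% phosphoric acid with vigorous stirring, ideally overhead. Stir on ice for at least an hour, until clear and smooth, adding more acid if it stays cloudy.
- Add about 800 mL of ice-cold water in portions, mixing hard after each.
- Centrifuge and wash four times with cold water, fully resuspending each pellet.
- Add 2 M sodium carbonate slowly, allowing for foaming, until the pH holds near 6. Wash another three or four times to remove salts.
- Blend in short, cold bursts until it passes through a cut tip, then recheck the pH.

To rescue your current batch, blend it, neutralize and wash as above, and sieve out surviving lumps. It should do for trial runs.

Dry three samples to measure solids, adjust to about 10 g/L, and aliquot while stirring. Store at 4 °C and never freeze it, as that causes clumping. For six months of storage, add 0.02% sodium azide, but wash it out before LPMO or peroxidase assays.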